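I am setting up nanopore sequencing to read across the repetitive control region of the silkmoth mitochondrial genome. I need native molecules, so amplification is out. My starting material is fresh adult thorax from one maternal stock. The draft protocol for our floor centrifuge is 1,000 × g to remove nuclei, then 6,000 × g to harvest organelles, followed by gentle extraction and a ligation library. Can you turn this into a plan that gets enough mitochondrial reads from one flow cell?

What catches my eye is that you harvest at 6,000 × g directly after a 1,000 × g clearing spin. With moth thorax, abundant nuclear DNA gets through the clearing spin and lands in exactly that pellet. Its mitochondrial share is unlikely to beat unfractionated tissue, so your pores would be occupied by nuclear molecules. Treat it as waste and harvest one spin later.

1. Gently Dounce the tissue in cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, using 1 mL per three thoraces. Retain an unspun sample.
2. Set the centrifuge to 4 °C and 10 minutes for every run. Clear the debris at 1,000 × g.
3. On a practice batch, spin portions of the cleared liquid at 2,000, 4,000, 6,000 and 8,000 × g. The likeliest choice is 6,000 × g, since gentler spins separate poorly and harder ones take mitochondria too. Support for it is limited to one moth species in a microfuge, so check it with your rotor and tubes.
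4. **Transfer each supernatant and harvest it at 13,000 × g.**
5. Extract the intermediate pellets, final pellets and unspun sample. Measure one mitochondrial and one single-copy nuclear target by qPCR. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), then enrichment as E = 2^(ΔCt of fraction − ΔCt of unspun sample).
6. Select the force giving the greatest final enrichment at a usable yield, and process the main batch that way. Native ligation libraries need substantial input, so be ready to combine final pellets from parallel tubes. Use wide-bore tips during extraction.
7. Estimate the on-target share as Ep/(1 − p + Ep), where p is the mitochondrial read fraction without enrichment. Verify it with a brief sequencing run, because qPCR can overpromise and says little about read length. Even after successful enrichment, mitochondrial reads will probably be a minority.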